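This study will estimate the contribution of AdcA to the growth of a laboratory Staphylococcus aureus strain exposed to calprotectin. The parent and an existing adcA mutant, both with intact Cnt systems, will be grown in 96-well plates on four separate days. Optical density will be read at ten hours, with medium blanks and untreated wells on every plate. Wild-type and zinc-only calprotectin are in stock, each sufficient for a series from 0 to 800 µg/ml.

The customary choice would make the zinc-only series primary, but this can overstate AdcA's role. The manganese and iron it leaves unbound probably impede staphylopine-mediated zinc uptake, creating a dependence that native calprotectin may never impose. Our primary estimate will therefore come from wild-type protein. At each dose we will report 1 − R(mutant)/R(parent), where R is treated divided by untreated optical density after blank subtraction. The variant will be analyzed separately as a different metal environment, and a defect found only there will not be attributed to native calprotectin.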